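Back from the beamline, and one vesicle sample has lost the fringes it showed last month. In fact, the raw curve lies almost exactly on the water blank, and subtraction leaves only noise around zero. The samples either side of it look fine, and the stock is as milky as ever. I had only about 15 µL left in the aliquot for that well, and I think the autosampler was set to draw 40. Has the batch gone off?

Probably not. Your best bet is that the sample never reached the beam. With 15 µL in the well and a 40 µL draw, the needle may have missed the liquid, or a short plug may have stopped in the wrong place. A milky stock should scatter strongly even if the vesicles have aggregated or changed shape, so degradation would alter the curve rather than erase it.

The match to the blank suggests that the capillary held water, perhaps left from the rinse or preceding blank. An air-filled capillary would usually fall below water at higher q and give a negative subtraction. The good neighbouring samples also point to a problem with that one load.

Ask the beamline scientist for the draw volume, capillary images and transmission, which should distinguish air from water. Check the individual frames too, since a few may have caught the sample passing through. If the load looks normal, check the well position and file assignment in case a blank was measured instead.

Keep the batch and mark this run as a suspected failed load. DLS against last month's result will give you a quick check, though confirming the fringes needs repeat SAXS, by mail-in or on a lab instrument. Gently mix the stock, supply at least 60 µL and make sure the well is free of bubbles.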